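A quick look at a PET scan can suggest that injected cells have migrated to bone. Much of that signal is actually radioactive metal, shed by labelled cells as they died and deposited in the skeleton afterwards.

Gene copying in liposomes can deceive as well. It should identify vesicles whose enzyme makes a necessary nucleotide, but inactive neighbours also copy their DNA, probably using escaped product. Both signals appear where their supposed source is missing.

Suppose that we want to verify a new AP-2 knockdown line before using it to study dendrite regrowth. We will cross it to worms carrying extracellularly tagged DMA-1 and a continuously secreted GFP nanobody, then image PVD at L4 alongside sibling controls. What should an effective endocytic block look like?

Here too, the signal has time to gather away from its origin. Endosomes receive it, as bone and inactive liposomes do, though by transport on the receptor rather than escape. Anyone attributing all the green to the surface would expect brightening and might discard a good line.

Expect dimmer neurons with fewer puncta. The nanobody reports past surface exposure, and internalized label probably provides most of the fluorescence despite degradation.

1. Establish the dominant pool in controls by summing punctate and diffuse green.
2. Check puncta against RAB-7 and AP-2 markers.
3. Measure total green and puncta per micron in each genotype, including the axon initial segment.
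4. Confirm receptor expression and nanobody secretion before attributing dimming to the block.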